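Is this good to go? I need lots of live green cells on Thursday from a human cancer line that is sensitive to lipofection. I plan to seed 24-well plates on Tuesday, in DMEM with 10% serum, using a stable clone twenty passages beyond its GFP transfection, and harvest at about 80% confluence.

A sensitive line and a plasmid make me ask whether the cells will still be reacting to an intrusion when you collect them. Recently loaded cells often survive and perform worse than undisturbed ones. With lipofection, much of the loss can be caspase-dependent apoptosis. That is why Q-VD-OPh, a pan-caspase inhibitor given shortly before the complexes and kept in, can boost both survival and the positive fraction in a fresh transfection.

That response needs exposure to complexes, though, and your schedule contains none. Your clone inherits its GFP gene, and its encounter with the lipid lies twenty passages back. There is no transfection-induced death to prevent this week. Seed on Tuesday in your normal medium, without inhibitor, and harvest on Thursday as planned.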